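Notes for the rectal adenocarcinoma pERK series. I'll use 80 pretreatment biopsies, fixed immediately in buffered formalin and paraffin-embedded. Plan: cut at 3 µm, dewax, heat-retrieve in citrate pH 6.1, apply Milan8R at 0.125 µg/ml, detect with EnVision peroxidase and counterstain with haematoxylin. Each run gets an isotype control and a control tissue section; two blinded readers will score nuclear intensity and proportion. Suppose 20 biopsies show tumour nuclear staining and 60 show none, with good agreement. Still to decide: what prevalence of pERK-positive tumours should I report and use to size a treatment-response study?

The arithmetic gives 20 out of 80, or 25%, but that is a prevalence only if the 60 blank tumours really lack pERK. If the response study later failed because many were positive, what would my controls have missed? The isotype control tests background, and reader agreement shows only that both people saw the same slide. A strongly positive control section can still stain when the method misses moderate amounts of antigen.

I first consider phosphate loss before fixation. That is a serious problem in resections, but small, immediately fixed biopsies are about the best material available, so I doubt it explains many negatives.

Retrieval worries me more. Formalin masks epitopes, and many phospho-epitopes are recovered much better by Tris-EDTA near pH 9 than by citrate near pH 6, even when citrate is the recommended buffer. At only 0.125 µg/ml of antibody, incomplete unmasking could leave just the strongest cases visible. Missing 20 tumours would be enough to halve the apparent prevalence. That seems quite plausible, because RAS pathway activation is common in rectal cancer, and complete absence of nuclear staining in three quarters of promptly fixed tumours would be surprising. I would check endothelial and stromal cells in the negative biopsies, since these often contain pERK and their failure to stain would suggest poor sensitivity.

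I would not report 25% as the prevalence or size the study on it. It is most likely an underestimate caused by retrieval, and the true figure needs a test. I would stain adjacent sections from about 15 negatives and five positives at pH 6.1 and pH 9, titrating the antibody and using phosphatase-treated sections to confirm specificity. I expect many negatives to become positive at pH 9. If they do, I would restain all 80 and size the study from that distribution, probably comparing high with low scores. Only if they stay negative, with internal controls staining, would I use 25%.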